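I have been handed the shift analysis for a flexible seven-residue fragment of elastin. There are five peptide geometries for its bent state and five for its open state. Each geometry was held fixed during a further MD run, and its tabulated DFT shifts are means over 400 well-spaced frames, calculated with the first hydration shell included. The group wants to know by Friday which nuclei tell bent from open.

Most people would compare these shifts as they stand. I would hesitate if each geometry carried one frozen water arrangement, since that scatter can bury conformational differences. Continuum alone would then be preferable, despite poorer absolute amide proton shifts. Here each value already averages 400 arrangements, so I will keep the waters and compare the states directly. I will screen all atom types and run empirical predictors alongside. Reports on solvent treatment are mixed, so anyone reusing this table should check that both halves of each run agree.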